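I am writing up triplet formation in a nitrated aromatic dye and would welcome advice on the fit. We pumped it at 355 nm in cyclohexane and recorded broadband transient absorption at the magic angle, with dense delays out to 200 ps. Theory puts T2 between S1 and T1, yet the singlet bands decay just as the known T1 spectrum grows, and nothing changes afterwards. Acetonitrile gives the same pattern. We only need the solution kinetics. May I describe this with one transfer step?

Yes, fit one effective step from S1 to T1, and say that no intervening T2 population is resolved.

I would hesitate if the evidence came from photoelectron spectra taken with a low-energy probe. There, a triplet with a deep hole can persist unseen because the cation state it correlates with is out of reach. You measured absorption, which does not depend on reaching any cation state. You also see the known T1 spectrum arrive as S1 leaves, whereas a slow intermediate on that route would delay its arrival.

Carry on with the standard analysis. Subtract the solvent response, correct the chirp, and fit the singlet and triplet regions separately with kinetics convolved with the instrument response. If their constants agree within uncertainty, share one constant in the final fit and show the residuals. Give a separate value for each solvent, since these rates can depend strongly on the medium.

You can reasonably write that T2, if involved, appears to empty faster than it fills. Cation calculations and extreme-ultraviolet measurements are unnecessary for this claim.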